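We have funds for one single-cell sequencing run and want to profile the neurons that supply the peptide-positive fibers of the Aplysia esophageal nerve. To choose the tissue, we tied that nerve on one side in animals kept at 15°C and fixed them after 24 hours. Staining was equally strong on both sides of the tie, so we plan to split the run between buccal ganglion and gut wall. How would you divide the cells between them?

Hold off on dividing the run, because your staining has not yet located the neurons. A nerve supplied almost entirely from one end can still look uniform at 24 hours. Peptide may never visibly collect at the obstruction, and the informative change, fading of the disconnected fibers, takes roughly three days.

Repeat the operation and let the animals live for 72 hours. Two days is too unreliable for this decision. Include a later group if possible, since the timing is only lightly tested and could vary among peptides. Compare the full length of both segments with the unoperated nerve, stained in the same dish.

If the stretch attached to the ganglion weakens, devote most of the run to gut neurons. If the stretch attached to the gut weakens, favor the ganglion. If neither does, the source remains unknown. Do not turn residual brightness into a sampling ratio, because it may reflect unfinished degeneration.

Before dissociating tissue, locate the cells by combining biocytin backfills with peptide staining. Prepare several, as small neurons often fail to fill.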